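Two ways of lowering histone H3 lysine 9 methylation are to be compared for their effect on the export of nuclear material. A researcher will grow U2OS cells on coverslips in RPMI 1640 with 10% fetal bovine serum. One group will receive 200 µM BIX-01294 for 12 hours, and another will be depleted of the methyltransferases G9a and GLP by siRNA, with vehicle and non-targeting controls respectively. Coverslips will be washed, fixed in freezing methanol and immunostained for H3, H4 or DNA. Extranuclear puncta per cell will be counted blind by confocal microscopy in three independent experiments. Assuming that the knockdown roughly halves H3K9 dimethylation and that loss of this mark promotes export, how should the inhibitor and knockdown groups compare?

We might expect the inhibitor to remove more methylation than a partial knockdown and so give more puncta. Let's put the dose beside that expectation. BIX-01294 lowers cellular H3K9 dimethylation at a few micromolar, and commonly becomes toxic at roughly 10 µM. At 200 µM we are about forty times above a working dose and twenty times above the onset of toxicity. It is also a lipophilic weak base that accumulates in lysosomes and disrupts membranes at high concentrations. Binding to 10% serum is unlikely to close that gap.

Now we compare rates. Loss of the mark depends on demethylation and dilution through replication, taking roughly a day or more to develop fully. Injury at this dose should take hours at most, so death wins. Washing then removes the detached cells, and any remnants may show histone and DNA fragments that resemble exported material. Blind counting cannot tell us their origin.

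We should expect the knockdown to give more puncta than its non-targeting control, while the inhibitor coverslips will be largely bare or carry dying cells, leaving no meaningful comparison. The researcher should titrate BIX-01294 over roughly 1 to 10 µM, confirm viability and loss of H3K9 dimethylation, and count only intact, non-apoptotic cells.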